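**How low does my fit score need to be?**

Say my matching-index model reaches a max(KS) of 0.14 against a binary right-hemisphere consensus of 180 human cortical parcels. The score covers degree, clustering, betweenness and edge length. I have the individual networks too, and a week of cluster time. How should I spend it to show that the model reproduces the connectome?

**Best answer:** Most people would run a finer parameter search to push the score down. But even zero would establish only identical distributions, because KS never asks which parcel has which value. Human cortical models can score as well as one person does against another while putting hubs in the wrong regions and recovering under a tenth of long within-hemisphere connections.

Use the week on placement. Draw 100 networks at your best parameters, keeping the real nodes and edge count. Rank-correlate their parcel degrees with the real ones. Then split edges at 30 and 90 mm and report, per bin, what fraction of real edges you find and what fraction of yours are false.

Repeat this for a fitted distance-only rule and a fitted similarity rule using 20 random maps, each neighbor-averaged five times. From pairs of your individuals at the same density, obtain max(KS), Jaccard overlap and degree correlation.

Write "matches four network distributions" unless your overlap and degree correlation beat those baselines and come close to the between-person values.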